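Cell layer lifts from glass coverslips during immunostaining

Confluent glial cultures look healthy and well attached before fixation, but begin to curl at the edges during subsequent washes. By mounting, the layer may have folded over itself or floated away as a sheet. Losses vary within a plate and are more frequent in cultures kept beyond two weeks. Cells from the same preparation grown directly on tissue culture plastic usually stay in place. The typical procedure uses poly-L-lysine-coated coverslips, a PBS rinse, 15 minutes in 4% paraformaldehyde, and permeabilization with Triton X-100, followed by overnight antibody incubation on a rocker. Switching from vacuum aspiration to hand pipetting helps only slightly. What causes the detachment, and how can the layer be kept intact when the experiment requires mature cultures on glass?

The likeliest cause is weak anchorage to the coated glass. As glia mature, they form a contractile sheet that holds together more strongly than it holds to the coverslip, while adsorbed poly-L-lysine gradually degrades. Once an edge lifts, washing and rocking peel off the rest. Uneven glass cleanliness probably adds to the variation within a plate.

The most useful changes, in order, are these:

1. Improve the surface. Clean coverslips in 1 M HCl for several hours at 50 to 60°C, rinse thoroughly, and sterilize. Coat with 0.1 mg/mL poly-D-lysine, which resists proteolysis, for at least an hour. Rinse three times with water, then add 10 µg/mL laminin or fibronectin for two hours at 37°C. Keep the coating consistent across experiments because it can affect glial phenotype.
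2. Stop rocking. Incubate antibodies stationary at 4°C, and wash by soaking. Add liquid down the wall and leave enough to cover the cells at each exchange.
3. Fix gently. Cold or calcium-free PBS can loosen live cells, so skip the first rinse. Add an equal volume of warm 4% paraformaldehyde to the medium for five minutes, then replace with 4% for 15 minutes. Limit Triton to 0.1% for five to ten minutes.
4. Reduce tension in the layer. Seed about half as densely or, if the design allows, mature the cells in flasks and replate onto glass five to seven days before fixation.

To identify what matters, compare old and new coatings with the original and gentler staining procedures, using three mature coverslips per combination. Cultures already growing can test the handling changes immediately.

Cells often grow continuously from the coverslip onto the surrounding plastic, so lifting the glass can start a peel. Trace around its rim with a fine needle before removing it. If losses persist, use glass-bottom dishes and stain and image in place, or imaging-grade polymer dishes if glass is negotiable.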